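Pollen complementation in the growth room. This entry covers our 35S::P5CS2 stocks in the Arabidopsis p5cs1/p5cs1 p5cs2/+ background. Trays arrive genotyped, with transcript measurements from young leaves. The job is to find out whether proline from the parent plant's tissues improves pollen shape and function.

1. Begin watering with 100 mM NaCl (5.84 g/L) when flowering starts, and repeat twice weekly until the work ends. Even strong leaf expressers can go silent at this age, so plain water favors a false negative. Salt can restore floral proline.
2. Retain lines whose expression fades, because culling them may leave nothing to examine.
3. Keep salted and unsalted trays of wild type, untransformed mutant and each stock. Salt alters native proline metabolism, which makes the salted mutant your baseline.
4. Assay free proline in at least three inflorescence samples per group. The regime has limited support, so require salted stocks to rise clearly above baseline and approach unsalted wild type. Otherwise, failed rescue tells you nothing.
5. Inspect salted wild-type pollen, and weaken the solution if it is damaged, since injury would obscure rescue.
6. Use flowers that developed under salt for microscopy and crosses onto wild type, since shape alone does not prove fertility. Full rescue predicts 50% p5cs2 transmission.
7. Include a tapetum driver before ruling out neighboring tissues, because floral proline may never reach the grains.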